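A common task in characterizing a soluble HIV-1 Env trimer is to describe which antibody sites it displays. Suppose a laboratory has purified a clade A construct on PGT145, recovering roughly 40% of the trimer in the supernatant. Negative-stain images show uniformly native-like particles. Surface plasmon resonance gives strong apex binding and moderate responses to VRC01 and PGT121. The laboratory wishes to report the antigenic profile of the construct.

Such data arise in two stages. Cells first secrete trimers bearing many combinations of glycans, and the column then keeps those its antibody binds well. Each retained molecule brings all its glycans along, so the profile can shift from apex to base without any visible misfolding. These measurements therefore describe the recovered fraction and may misrepresent the construct.

The essential control is to purify one harvest in parallel on PGT145, PGT151 and the less selective 2G12, with identical size exclusion afterward. Probe all major epitope clusters at matched capture levels, treating none as a constant. Titrate Fabs and calculate:

Fabs per trimer = (maximum Fab response / captured trimer response) × (trimer mass / Fab mass).

Assess dissociation separately, because an antibody can hold tightly while occupying fewer sites. Provisionally expect more VRC01 and PGT121 binding after PGT151 or 2G12 purification, although this expectation derives from a single clade C genotype. Follow up differences with site-specific glycan mass spectrometry, remembering that the link to glycans is correlative. Report each profile together with its column.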